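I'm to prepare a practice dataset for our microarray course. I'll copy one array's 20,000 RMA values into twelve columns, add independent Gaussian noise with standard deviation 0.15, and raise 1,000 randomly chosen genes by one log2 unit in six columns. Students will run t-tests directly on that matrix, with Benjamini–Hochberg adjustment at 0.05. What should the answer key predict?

Multiple testing is the familiar trap, and the adjustment handles it. Still, RMA values with changes all going one way resemble a riskier case. Normalizing unbalanced samples probably bends their scales relative to each other, and in real RMA output such skew can create most of the modest hits. There I'd inspect M-versus-A plots and correct any bends using rank-invariant genes.

That requires columns with different distortions. Mine all descend from one array, and nothing is normalized after the increases go in. Any distortion in the original is shared exactly and cancels, leaving unchanged genes to differ only by noise.

The plain t-tests can stand. My key will predict essentially all 1,000 planted genes, plus roughly fifty false positives scattered across the intensity range.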